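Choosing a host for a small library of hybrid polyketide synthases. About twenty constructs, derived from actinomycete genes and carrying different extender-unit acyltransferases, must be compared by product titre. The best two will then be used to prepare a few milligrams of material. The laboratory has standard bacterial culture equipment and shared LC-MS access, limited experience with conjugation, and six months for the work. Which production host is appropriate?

I would use E. coli K207-3. This BL21 derivative carries sfp to activate the carrier proteins and a propionyl-CoA carboxylase to make methylmalonyl-CoA from fed propionate. Twenty constructs can be transformed and compared within weeks, whereas learning conjugation could consume much of your six months. BAP1 is an alternative, but needs added carboxylase genes for methylmalonyl-CoA.

Each extender must be supplied, or the ranking may mostly reflect precursor availability. Native malonyl-CoA is scarce, so with propionate alone a malonyl-specific construct can make mostly the methyl-branched product. Add Rhizobium trifolii matC (malonate importer) and matB (malonyl-CoA ligase), integrated or on a compatible plasmid, and use that host throughout. Ethylmalonyl-CoA and rarer extenders also need their own supply, such as a broad-specificity MatB with the corresponding fed malonate.

Test the unmodified parent first, and keep the vector, promoter and codon strategy identical throughout. Start with 25 mL cultures in rich medium, induce at an OD600 of about 0.6 with 0.1 mM IPTG, add 10 to 20 mM sodium propionate and any required starter, and grow at 18 to 22 °C for three to five days. Run three colonies per construct, with the parent and empty vector in every batch and an internal standard for LC-MS. Test malonyl-specific constructs with and without 20 mM neutralised sodium malonate, since responses may vary. Measure both methyl and desmethyl products, and rank these constructs by desmethyl titre with malonate. Check soluble protein too, since a low titre may reflect poor folding.

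Allow two months for construction, two for screening and two for scale-up. At 2 mg/L and 50% recovery, 3 mg requires three litres, which is manageable in flasks. Hybrids often produce much less than the parent, so look for a parent titre nearer 10 mg/L.

If the parent remains insoluble or below roughly 1 mg/L by week six, despite cooler induction and chaperone coexpression, move a shortlist into Streptomyces coelicolor M1152 or Streptomyces albus J1074 using an integrating vector, ideally with help from an experienced laboratory. These hosts often express actinomycete synthases better, and would be my first choice if your parent is already known to fail in E. coli. Streptomyces lividans TK24 is useful if you would prefer protoplast transformation to conjugation.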